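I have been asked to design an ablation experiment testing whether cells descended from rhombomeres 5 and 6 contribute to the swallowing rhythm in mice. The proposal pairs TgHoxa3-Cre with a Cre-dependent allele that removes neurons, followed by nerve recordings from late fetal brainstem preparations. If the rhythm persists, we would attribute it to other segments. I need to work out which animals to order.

My attribution requires removing neurons from both segments in full. TgHoxa3-Cre misses some of r6 at E11.5, and it can leave whole neuronal groups untouched. I should expect survivors with our ablation allele too, so a persistent rhythm would exclude little. MafB-Cre covers all of r6 at that age. I will compare the lines on one reporter, mark the r6/r7 boundary with Hoxb4, and check that the ablation actually removes the targeted neurons. I am ordering MafB-Cre, and I will credit other segments only if the rhythm survives verified complete ablation.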